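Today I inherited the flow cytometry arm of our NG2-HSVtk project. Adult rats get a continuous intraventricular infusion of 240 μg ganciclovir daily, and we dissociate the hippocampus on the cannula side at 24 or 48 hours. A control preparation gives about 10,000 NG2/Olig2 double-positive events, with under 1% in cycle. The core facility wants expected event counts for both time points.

A quick estimate from the cycling fraction would promise thousands of events at 48 hours, when the gate should be almost empty. Each death apparently pushes neighbors to divide, making them the drug's next targets. Even hedging at half survival would be far too high.

I will multiply control yield by about 0.15 for day one and under 0.01 for day two, giving roughly 1,500 events and fewer than 100. Since depletion differs among labs, I will check a pilot using counting beads and stained sections.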